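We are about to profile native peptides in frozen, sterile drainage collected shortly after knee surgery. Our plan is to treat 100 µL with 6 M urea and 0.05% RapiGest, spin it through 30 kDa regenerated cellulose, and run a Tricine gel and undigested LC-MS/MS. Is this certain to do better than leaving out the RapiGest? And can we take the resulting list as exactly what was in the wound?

You can count on the improvement for this material. Frozen, sterile acute wound fluid is just where the advantage is established: adding RapiGest before that filter gives more bands, more identified peptides and more represented proteins than urea does unaided. Expect peptide identifications in the low thousands.

An exact inventory is more than it promises. Two preparations of one fluid can give indistinguishable lanes while overlapping in only around 60% of their peptides, so a single list cannot show that something is absent. It also remains open whether all the extra peptides were there originally. They may be liberated from retained proteins or brought into solution, but some could come from proteolysis at the bench.

If their origin matters to you, split one fluid three ways, into urea, urea with RapiGest, and urea with RapiGest following broad protease inhibitors. Load equal volumes alongside a blank containing just the inhibitors. If the inhibited sample stays enriched, better extraction is the likelier explanation.

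Keep your full 100 µL, give the mixture its half hour at room temperature, and run the RapiGest protocol in replicate.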